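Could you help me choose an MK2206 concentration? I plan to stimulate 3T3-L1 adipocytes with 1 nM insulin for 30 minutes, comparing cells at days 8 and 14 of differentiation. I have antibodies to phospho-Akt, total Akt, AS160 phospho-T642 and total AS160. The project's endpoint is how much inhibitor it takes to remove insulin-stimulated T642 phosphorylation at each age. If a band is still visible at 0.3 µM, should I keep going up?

Yes, continue the series and judge it by the blot. That approach causes trouble when the band stands in for Glut4 translocation, which MK2206 can abolish in mouse adipocytes while some phosphorylation remains. Findings on that vary between labs, so anyone studying transporter movement should compare both readouts. Your endpoint is T642 phosphorylation itself, and the blot measures it directly.

Starve cultures of both ages of serum for 2 hours. Give vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM MK2206 for 60 minutes, followed by 30 minutes with or without insulin. Keep exposures within the linear range and divide phospho-T642 by total AS160. Use phospho-Akt to confirm that the drug reached the pathway.

For each age, subtract the basal ratio and express what remains as a fraction of the insulin response in vehicle. Unstimulated cells may have a band of their own, so your target is their level. Repeat with independent differentiations, and report the lowest concentration that returns the ratio to basal at each age.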